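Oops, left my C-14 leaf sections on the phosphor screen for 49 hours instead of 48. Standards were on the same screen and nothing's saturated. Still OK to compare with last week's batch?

Yes, that's fine. The extra hour adds only about 2% to the signal, and your standards got the same extra exposure. Calibrate each batch against its own standards, note the 49 hours in your records, and compare as usual.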